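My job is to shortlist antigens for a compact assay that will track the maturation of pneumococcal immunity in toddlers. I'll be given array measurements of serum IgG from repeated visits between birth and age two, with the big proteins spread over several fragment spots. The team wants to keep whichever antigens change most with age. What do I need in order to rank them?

A quick ranking on each protein's brightest spot could throw out a useful marker. That spot sometimes stays high throughout infancy while the other fragments change, as happens with ZmpB. I can't count on averaging either, because the mean can remain almost level too.

So I'll first draw every fragment's normalised log signal against age. Parallel curves can share one score. Wherever a steady bright fragment sits above moving ones, I'll list that region and the others separately, and let the changing fragments compete for the shortlist in their own right.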